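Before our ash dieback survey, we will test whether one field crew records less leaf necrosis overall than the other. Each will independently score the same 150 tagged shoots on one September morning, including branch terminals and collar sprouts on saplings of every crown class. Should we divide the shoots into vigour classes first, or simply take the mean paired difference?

Disease progress between visits is no concern within a single morning. The design does pool unlike members, and pooled scores can diverge just because one sample holds more of a particular kind. With ash, very vigorous shoots of more than 20 leaves, mostly collar sprouts, can carry much less necrosis, for reasons unknown. They can make badly affected trees look healthy, and a crew that picked more of them would seem lenient.

For that to happen, though, the crews would need different mixtures of shoots. Yours score an identical set, so every sprout enters both sides of the subtraction, and any gap comes from the scoring. Vigour classes are unnecessary for this test. Use the mean paired difference across all 150 shoots.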